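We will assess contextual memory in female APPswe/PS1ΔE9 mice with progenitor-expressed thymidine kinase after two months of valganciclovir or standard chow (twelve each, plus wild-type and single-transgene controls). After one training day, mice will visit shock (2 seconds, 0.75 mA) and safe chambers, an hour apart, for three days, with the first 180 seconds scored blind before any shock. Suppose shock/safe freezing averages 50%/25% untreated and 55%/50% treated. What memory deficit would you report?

The informative quantity is the difference between chambers. Untreated mice freeze 25 percentage points more in the shock chamber, whereas treated mice freeze only 5 points more. Dividing each difference by the summed freezing gives discrimination indices of about 0.33 and 0.05. Because scoring precedes any shock that session, these values reflect responses to the context, and almost all of the change lies in the safe chamber.

Greater anxiety could raise freezing in both chambers. A general increase, however, should lift both scores while largely preserving the gap, yet safe freezing rises by 25 points and shock freezing by only 5. Explaining that would require a ceiling near 55%, and mice can freeze considerably more than this. Anxiety is therefore an unlikely main cause. Low, similar freezing before the very first training shock would further exclude baseline fearfulness or inactivity.

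Two months of valganciclovir could also affect behaviour independently of progenitor loss. To account for the result, it would have to abolish discrimination while sparing shock-context freezing, which is an unlikely consequence of general malaise. Treated controls lacking thymidine kinase test this directly, and doublecortin staining can confirm the ablation.

The deficit to report is impaired contextual discrimination, with generalisation of fear to the safe chamber and preserved conditioned fear of the shock chamber. This is consistent with weaker pattern separation after loss of adult neurogenesis, although pattern separation itself is inferred. The supporting analysis is the treatment-by-context interaction, with the three days shown separately to reveal whether discrimination is delayed or remains absent. The deficit can be called specific to the APPswe/PS1ΔE9 background only if ablation has a smaller effect in mice carrying thymidine kinase alone.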